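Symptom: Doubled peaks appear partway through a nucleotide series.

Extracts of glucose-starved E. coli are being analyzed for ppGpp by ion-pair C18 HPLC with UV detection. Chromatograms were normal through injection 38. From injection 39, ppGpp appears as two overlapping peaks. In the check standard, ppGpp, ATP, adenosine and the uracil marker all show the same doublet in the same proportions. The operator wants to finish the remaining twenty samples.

Diagnosis: The flow path is disturbed, most likely by a partly blocked inlet frit or a void in the packing.

When ppGpp deteriorates after 30–50 injections while other peaks stay acceptable, the probable cause is divalent metals binding its phosphates, and the remedy is regular flushing with 50 mM EDTA at pH 8.0. Here, uracil and adenosine are equally affected, and neither contains phosphate. The whole sample band is being divided physically, which chelation will not repair.

Action: Follow the standard procedure for splitting of all peaks.

1. Look in the pressure log for a step near injection 39.
2. Reseat the inlet fitting, replace the guard cartridge and inject the standard.
3. If doubling persists, backflush the column to waste, provided the manufacturer allows it.
4. If that fails, try a good column. Replace the original if the peaks become single, and inspect the injector if they do not.
5. Re-equilibrate, recalibrate and repeat every sample from injection 39 onward, filtering the extracts to keep particles off the frit.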